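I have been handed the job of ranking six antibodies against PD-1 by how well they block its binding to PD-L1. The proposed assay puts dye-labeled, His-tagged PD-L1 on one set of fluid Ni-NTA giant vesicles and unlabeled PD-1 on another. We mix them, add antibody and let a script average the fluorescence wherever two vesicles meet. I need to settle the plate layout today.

The script assumes that every bright junction contains PD-1. But PD-L1 alone can join vesicles and collect between them. An antibody against PD-1 should leave those junctions intact, so even a perfect blocker could look partial.

My first wells therefore need PD-L1 alone and PD-1 alone, at the assay loading. I will add CD58 alone as a negative control and CD2 vesicles with CD58 vesicles as a positive one. For each pair, I will divide the mean contact intensity by the sum of the two free-membrane means, all corrected for background. Two membranes that merely overlap give 1, and a lipid dye should stay close to that.

The most useful change is to give the PD-1 vesicles their own lipid color. Then I can rank antibodies on PD-L1–PD-1 pairs only and tabulate PD-L1–PD-L1 pairs apart.

The evidence for this self-binding comes from one laboratory, and I cannot predict its strength in our protein. I will repeat the PD-L1-only wells for every batch and compare at least three preparations.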